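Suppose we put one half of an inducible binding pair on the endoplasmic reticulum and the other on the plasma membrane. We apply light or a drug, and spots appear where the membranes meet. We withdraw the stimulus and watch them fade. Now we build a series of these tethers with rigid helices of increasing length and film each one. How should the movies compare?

Begin by getting the order right: the longer the helix, the faster contacts form, the more slowly they dissolve, and the further above baseline they settle. Small puncta give way to large islands, while their number changes little. When you choose a spacing, you are also choosing how reversible your tool will be.

Your biochemistry training may object that a short tether concentrates the partners and should hold best. That argument ranks these contacts in reverse. A contact contains many tethers, and greater reach may engage more of them, though the mechanism remains unsettled.

To see the effect yourself, hold expression and stimulus equal and measure contact area in the plasma membrane partner's channel. Fit the decline to A(t) = P + (A_peak − P)exp(−k_off·t), with an adjustable plateau P. Then ln2/k_off gives the half-time, and (P − A₀)/(A_peak − A₀) gives the fraction left above the starting area, A₀.

Keep this expectation to rigid spacers in cultured mammalian cells, with estimated gaps of roughly 9 to 23 nm. Flexible linkers and other organelles need their own measurements.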